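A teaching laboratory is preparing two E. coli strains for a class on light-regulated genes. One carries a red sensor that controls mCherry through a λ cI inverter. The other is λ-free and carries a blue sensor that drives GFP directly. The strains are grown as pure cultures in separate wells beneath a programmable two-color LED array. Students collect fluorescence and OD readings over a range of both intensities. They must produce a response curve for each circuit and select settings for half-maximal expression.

These data can be analyzed as two ordinary dose-response experiments.

Extra care is needed when a cI inverter shares a cell with another circuit. The repressor is most abundant while the inverter's output is off, and it can then lower the other circuit's expression despite having no designed target there. That arrangement calls for predicting cI levels under each lighting condition and testing an inverter-free version. Here, however, the circuits occupy different cells in different wells. The GFP strain encounters no cI and shares no ribosomes with the mCherry strain, so the standard procedure applies.

1. Subtract the medium blank from each OD and fluorescence reading. Divide fluorescence by OD, then subtract the corresponding value for nonfluorescent cells at a similar growth stage.
2. Express each light dose as average intensity. For a pulsed LED, this is the peak intensity multiplied by the fraction of time it is on.
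3. Plot each strain's corrected signal against its inducing color, with the other color off. Include darkness and enough bright settings to establish the plateau. Bacteriophytochrome circuits may reach half their response at only 1–2 µW/cm², so the red series needs closely spaced low doses.
4. Fit each biological replicate to F = Fmin + (Fmax − Fmin) × Iⁿ / (Kⁿ + Iⁿ), where I is intensity and n describes steepness. The fitted K is the setting that gives a response halfway between baseline and plateau. Report its mean and spread.
5. Inspect each strain's response to the other color. Strong blue light can activate a bacteriophytochrome directly, which matters if neighboring wells are poorly shielded.

The fitted values can be used for the class without a repressor correction or any additional construct. They describe each circuit in its own strain, and would need to be measured again if a later project placed both in one cell.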